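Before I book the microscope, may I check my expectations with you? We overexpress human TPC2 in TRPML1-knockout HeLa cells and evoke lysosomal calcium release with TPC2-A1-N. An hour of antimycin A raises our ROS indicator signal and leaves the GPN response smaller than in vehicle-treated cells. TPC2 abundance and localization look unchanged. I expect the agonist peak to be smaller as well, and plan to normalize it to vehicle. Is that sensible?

Yes, a smaller peak is the sensible prediction. I would hesitate if you were stimulating mammalian TRPML1, because prolonged oxidation makes that channel open more readily. Its agonist response can then grow while its leak lowers the GPN signal. You are stimulating TPC2, which lacks that oxidant sensitization, in cells without TRPML1.

Release depends roughly on the product of channel number, open probability and calcium driving force. Your channel number looks stable, ROS should not boost opening, and the store appears reduced, so release should decline.

Go ahead with matched coverslips in Ca²⁺-free saline plus 1 mM EGTA. Use the same submaximal TPC2-A1-N concentration for both pretreatments, and run GPN on separate coverslips that day. Measure each peak above its own baseline and express the antimycin value as a fraction of vehicle.

If both fractions are below one, describe the result as consistent with partial depletion. They need not match exactly, because clearance affects peak height and GPN can release some ER calcium. You do not need extra sensitization controls for this question.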